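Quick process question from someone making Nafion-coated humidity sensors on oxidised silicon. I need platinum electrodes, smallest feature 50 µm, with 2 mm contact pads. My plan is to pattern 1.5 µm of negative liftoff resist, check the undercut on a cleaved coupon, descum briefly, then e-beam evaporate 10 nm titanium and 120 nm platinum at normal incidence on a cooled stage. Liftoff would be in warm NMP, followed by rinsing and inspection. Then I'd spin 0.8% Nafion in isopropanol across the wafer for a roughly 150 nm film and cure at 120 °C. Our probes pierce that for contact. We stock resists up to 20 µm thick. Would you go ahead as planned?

The metal stack totals 130 nm against 1.5 µm of resist, a ratio above eleven to one, which is ample for liftoff. With an undercut and evaporation at normal incidence, the metal on the wafer should be cleanly separated from that on the resist. Features of 50 µm are undemanding, so the thicker resists would buy nothing.

Could platinum deposition overheat the pattern? The source runs hot, and heated resist can sag or become hard to strip, but the stage is cooled and 120 nm is a moderate thickness. The descum and titanium take care of adhesion to the oxide. The 2 mm pads are openings in the resist, so solvent need not travel beneath them, and warm NMP is suitable for lifting the surrounding field.

The more interesting question is whether 150 nm of Nafion can cover electrodes nearly as tall. Upright metal fences would be troublesome, since they could protrude through the film or fold across a gap. Those arise when metal coats the resist sidewall, however, which directional evaporation and the verified undercut should prevent. Inspection also comes before coating. The film may thin over ordinary electrode corners, but the sensing path runs through Nafion lying between the electrodes and touching their edges, where spun liquid tends to collect. It does not have to be a pinhole-free insulator, and some departure from the nominal thickness would leave that path intact.

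Does anything suffer during the cure? A temperature of 120 °C is normal for annealing Nafion, well below its decomposition, and harmless to titanium and platinum. Coating the whole wafer also covers the pads, but your probes already pierce the film, so opening contact windows would be an unnecessary step.

Yes, I would go ahead as planned with the 1.5 µm resist.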